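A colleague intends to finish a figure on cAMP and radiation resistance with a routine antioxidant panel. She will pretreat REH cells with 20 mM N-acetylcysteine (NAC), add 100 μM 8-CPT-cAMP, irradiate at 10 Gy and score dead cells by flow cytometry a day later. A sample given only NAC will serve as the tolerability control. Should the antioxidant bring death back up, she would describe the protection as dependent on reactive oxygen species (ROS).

That description would mistake drug toxicity for a return of radiation sensitivity. NAC and 8-CPT-cAMP jointly send a third or more of REH cells into apoptosis with no DNA damage required, and ROS scavenging alone does not account for it. Her tolerability control could look perfectly healthy throughout.

She should substitute 100 μM ascorbate, which abolishes the added death. It can go in an hour before the agonist, with irradiation 45 minutes after the agonist. Every condition needs an unirradiated twin, and tolerability should be read from the twin containing both compounds.

The panel should plot 1 − (irradiated viability / twin viability), with protection expressed as the agonist's proportional reduction of that value in the presence and absence of ascorbate. She also needs a CellROX Green reading two hours after irradiation, since ascorbate has yet to be shown to lower ROS from this treatment.

If that signal does not drop, she should find another compatible scavenger. If it drops and protection remains, she should write that the result argues against dependence. If both drop, she should confirm with a second scavenger and then make her claim.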